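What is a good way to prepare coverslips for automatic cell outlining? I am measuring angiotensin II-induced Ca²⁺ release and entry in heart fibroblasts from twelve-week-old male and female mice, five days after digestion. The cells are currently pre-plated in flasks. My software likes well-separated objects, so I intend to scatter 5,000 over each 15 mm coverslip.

Grow a crowded central patch and measure small regions inside its cells. Pipette 10,000 cells in 10 µL onto dry glass, keeping the drop within 6 mm. Incubate it for one to two hours without drying, then gently add 2 mL of medium. This should exceed 300 cells/mm², whereas your plan gives about 30. Such isolated fibroblasts resemble myofibroblasts by day five, with weaker release and sometimes undetectable entry. The cutoff is approximate and comes from one laboratory, so check that controls show both responses, and match density between sexes.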